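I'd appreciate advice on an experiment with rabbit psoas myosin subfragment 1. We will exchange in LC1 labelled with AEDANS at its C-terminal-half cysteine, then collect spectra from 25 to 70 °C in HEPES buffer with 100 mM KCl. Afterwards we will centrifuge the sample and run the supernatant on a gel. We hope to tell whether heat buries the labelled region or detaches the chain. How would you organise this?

Keep some labelled LC1 out of the exchange, because it is your most important reference. Your heads will give a blue step, which looks like burial, but detached LC1 is itself around 5 nm bluer than bound LC1.

Desalt both preparations so that leftover dye cannot redden them. Take replicate spectra of the reserved chain and unheated subfragment 1 in your HEPES buffer at 25 °C, then take the reserved chain up to 70 °C. Should it never be bluer than the unheated complex, detachment alone is excluded as the explanation, and you should examine burial or aggregation. Should it be bluer anywhere, as I expect, both detachment and burial remain possible.

Expect roughly half the light chain in your supernatant. That won't decide the matter, since the two processes can coexist, and a spin cannot show when chains left.

Credit the step to detachment only if an independent measurement during heating matches its timing and explains its size. Otherwise, present it as a thermal transition around the probe and state both possibilities.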